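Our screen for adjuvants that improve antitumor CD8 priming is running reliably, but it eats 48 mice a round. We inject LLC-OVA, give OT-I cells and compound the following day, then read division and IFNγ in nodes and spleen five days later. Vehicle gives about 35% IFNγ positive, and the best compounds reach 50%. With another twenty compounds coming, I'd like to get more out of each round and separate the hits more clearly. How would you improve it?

I'd first try dosing later. A day after injection, dying tumor cells may act as an adjuvant and inflate your baseline, whereas established tumors can drive division with little IFNγ. This varies by model, so compare day 1 and day 7 transfers with vehicle and poly(I:C), and switch if the gap widens.

Then prescreen in vitro and give fewer compounds more mice each.

1. Titrate compounds on dendritic cells with limiting ovalbumin protein and OT-I cells, checking viability. Advance the best five, plus any needing metabolism or other cell types. Validate against known hits first.
2. Pilot 10,000 to 50,000 OT-I cells if you transfer more, since excess precursors compete and can mask adjuvant effects.
3. Use counting beads to score IFNγ positive OT-I cells per draining node, capturing expansion too. Add granzyme B and titrate any restimulation peptide.
4. Compare harvests three and five days after transfer, because division dye may already be exhausted.
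5. Share eight vehicle mice and four poly(I:C) controls across six compounds at six mice each, randomized across cages.

Confirm hits by endogenous tetramer responses and tumor control.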